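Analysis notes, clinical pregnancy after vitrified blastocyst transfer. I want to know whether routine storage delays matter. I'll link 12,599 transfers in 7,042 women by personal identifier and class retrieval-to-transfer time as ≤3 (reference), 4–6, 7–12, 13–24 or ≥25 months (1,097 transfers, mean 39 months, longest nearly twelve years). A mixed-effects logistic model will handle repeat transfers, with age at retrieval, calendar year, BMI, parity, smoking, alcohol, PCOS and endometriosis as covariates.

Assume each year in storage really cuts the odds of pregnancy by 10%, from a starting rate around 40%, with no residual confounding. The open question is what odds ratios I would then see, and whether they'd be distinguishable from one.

Logistic regression works on log odds, so a 10% annual reduction is a straight decline of 0.105 per year. Each category's odds ratio will be approximately 0.9 raised to the difference in years between its mean storage time and the reference mean. I'll assume a reference mean of two months and rough midpoints for the middle groups.

| Storage (months) | Mean (months) | Expected odds ratio | Approximate pregnancy rate |
|---|---|---|---|
| ≤3 | 2 | 1.00 | 40% |
| 4–6 | 5 | 0.97 | 39% |
| 7–12 | 9.5 | 0.94 | 38% |
| 13–24 | 18 | 0.87 | 37% |
| ≥25 | 39 | 0.72 | 33% |

Could pooling everything beyond two years hide the decline? Every transfer in that group is affected in the same direction, from an odds ratio near 0.82 at 25 months to about 0.3 at twelve years. The 39-month mean already includes the long tail, and averaging over that spread shifts the pooled ratio by only about 0.01. The grouping therefore preserves the signal.

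For precision, 1,097 transfers at about 33% give roughly 360 pregnancies. Assuming a few thousand reference transfers, the standard error of the log odds ratio is about 0.07, or perhaps 0.09 allowing for repeat transfers and covariates. The expected log odds ratio of −0.32 is then about 3.6 standard errors from zero, giving a 95% interval of roughly 0.60–0.86 and power of around 95%.

The 13–24 month group would be borderline, with an interval of roughly 0.74–1.02 if it holds 1,000–1,500 transfers. The two shorter delays have effects too small to detect reliably.

I should see odds ratios stepping down through **about 0.97, 0.94, 0.87 and 0.72**, with the ≥25 month group very likely to be distinguishable from one.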